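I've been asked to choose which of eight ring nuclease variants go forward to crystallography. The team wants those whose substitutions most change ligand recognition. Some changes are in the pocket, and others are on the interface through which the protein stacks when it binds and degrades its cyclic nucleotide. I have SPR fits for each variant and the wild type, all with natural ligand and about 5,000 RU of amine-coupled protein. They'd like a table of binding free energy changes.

I must compare the variants with a non-cleavable analogue before ranking anything. On these crowded surfaces, neighbours can assemble and cut the natural ligand, and product loss reads as dissociation: KD,app ≈ (koff + f × kcat)/kon, with f the fraction bound in active oligomers. Wild type could look tens of times too weak, making a variant that merely cuts less seem a better binder. Even apparently monomeric interface variants may assemble transiently.

I'll use fully 2′-fluoro ligand if the 2′-OH is the nucleophile, confirming stability by HPLC. To validate it, I'll run both ligands on six wild-type surfaces, coupled from twofold dilutions between 1 µM and 30 nM. The native KD should fall to a plateau matching a constant analogue KD. If signal disappears first, I have an upper bound and an imperfect surrogate. If the analogue drifts, I'll examine avidity and transport.

Then I'll rank by ΔΔG = RT ln(KD,variant/KD,wild type), using analogue values. Rescaling the old fits won't do, since the evidence covers one protein and each variant's turnover may differ.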